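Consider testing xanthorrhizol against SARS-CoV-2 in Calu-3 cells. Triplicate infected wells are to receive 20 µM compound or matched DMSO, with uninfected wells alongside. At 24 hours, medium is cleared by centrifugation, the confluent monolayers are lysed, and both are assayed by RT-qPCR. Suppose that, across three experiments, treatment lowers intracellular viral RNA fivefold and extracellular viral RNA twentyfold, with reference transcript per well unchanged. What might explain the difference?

RT-qPCR counts copies of a target sequence, whatever they are packaged in. In the lysate, that means genomes being translated, copied or packaged, along with subgenomic messages if the primers recognise them. In cleared medium, it mostly means genomes released in particles over the preceding hours. The lysate therefore reports how much viral RNA has accumulated, while the medium also depends on assembly and release.

Before interpreting either fall, we should ask whether 20 µM xanthorrhizol has simply damaged the cells. Losing enough cells to explain a fivefold drop would mean losing roughly 80% of the monolayer, and the reference transcript per well would fall with it. It is unchanged, and confluent cultures leave little room for a growth difference over 24 hours. Serious sickness would also be expected to lower that transcript, while ruptured cells would tend to spill viral RNA into the medium. General toxicity is therefore a poor explanation here.

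Dividing twenty by five shows that treated cultures release about a quarter as much viral RNA per intracellular copy. One explanation is that the compound both reduces RNA accumulation and impairs a later step, such as packaging, assembly or exit. However, a single early effect could give the same pattern. Particle production needs genomes and structural proteins together, so reducing both can cut output disproportionately. Release also lags behind RNA synthesis, so a delayed infection can show a larger deficit in the medium at 24 hours, especially if intracellular RNA in the controls is already levelling off.

The result supports an antiviral effect that is greater on released RNA than on intracellular RNA. To distinguish an additional late block from a consequence of slower replication, follow a single-cycle time course and add the compound after RNA synthesis is well established. A late block should still reduce release while changing intracellular RNA little.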